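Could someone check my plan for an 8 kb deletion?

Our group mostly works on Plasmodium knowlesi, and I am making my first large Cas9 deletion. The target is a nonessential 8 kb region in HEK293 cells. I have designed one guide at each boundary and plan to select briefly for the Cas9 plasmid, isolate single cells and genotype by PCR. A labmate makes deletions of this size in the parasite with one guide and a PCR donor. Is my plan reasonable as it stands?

Yes, go ahead with both guides.

Your labmate's approach suits P. knowlesi, which lacks canonical end joining. A cut parasite generally has to use the donor to survive, and homology can sit as far as about 5 kb from the break. In that setting, it makes sense to extend the arms to 800 bp or more before considering another guide.

You are editing human cells, which join broken ends readily. A single central cut would mostly produce small indels in surviving cells, and longer donor arms would not prevent that. Two boundary cuts let end joining make the deletion for you.

Confirm that each guide cuts, deliver them together, and select as planned. Test the pool with primers spanning the deletion, then isolate a few dozen clones to begin with. Check each for both the new junction and loss of an internal sequence. HEK293 cells often carry more than two copies of a locus, so a junction band alone does not establish complete deletion. Sequence the junctions in the clones you keep.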